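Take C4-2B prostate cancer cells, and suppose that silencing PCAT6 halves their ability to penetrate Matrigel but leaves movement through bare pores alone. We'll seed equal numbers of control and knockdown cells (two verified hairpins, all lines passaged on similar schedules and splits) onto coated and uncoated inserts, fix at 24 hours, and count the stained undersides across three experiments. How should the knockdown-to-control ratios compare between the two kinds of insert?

Let's start with what we count: cells that crossed, plus any daughters they produced by 24 hours. Could slower division in the knockdown masquerade as poorer movement? C4-2B cells double in roughly 35 to 48 hours, so we get at most about 1.4- to 1.6-fold growth, and less after trypsinisation or in low serum. If knockdown slowed growth by a quarter, we would lose around 10% of the count. Even complete arrest would only bring the ratio to about 0.6 to 0.7, and similar passaging schedules and splits argue against anything close to that. Growth also acts on both kinds of insert, so it largely cancels when we compare the two ratios.

Next, could the bare inserts saturate and hide a difference? A typical 24-well insert has about 0.3 square centimetres of membrane, roughly 30,000 pores and room underneath for tens of thousands of cells. C4-2B cells are modest migrators, so from perhaps 50,000 seeded we would expect hundreds to a few thousand to cross. We are unlikely to run out of cells or space. The attractant gradient weakens overnight, but it does so for control and knockdown alike.

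So we should see a knockdown-to-control ratio of about 0.5 on Matrigel and about 1.0 on uncoated inserts, with both hairpins. Absolute counts will probably be lower through Matrigel, and a mild growth effect might nudge both ratios down slightly, but the coated ratio divided by the uncoated ratio should remain near 0.5, indicating a selective invasion defect.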